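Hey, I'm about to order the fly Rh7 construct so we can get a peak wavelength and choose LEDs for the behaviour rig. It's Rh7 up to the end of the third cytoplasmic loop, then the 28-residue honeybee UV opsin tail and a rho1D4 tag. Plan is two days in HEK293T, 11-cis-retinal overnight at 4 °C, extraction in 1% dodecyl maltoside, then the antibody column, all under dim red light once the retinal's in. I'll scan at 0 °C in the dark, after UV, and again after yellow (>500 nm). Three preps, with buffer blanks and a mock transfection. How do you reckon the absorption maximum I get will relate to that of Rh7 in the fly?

Check that junction before you order. The third cytoplasmic loop connects helices 5 and 6, so ending Rh7 there removes helices 6 and 7. You'd lose much of the retinal pocket, including the helix 7 lysine that forms the Schiff base, and a 28-residue tail can't replace that. The column may recover tagged protein, but any absorbance near 380 nm would probably be stray retinal.

Keep Rh7 through helix 7 and the short helix 8, and swap only the tail beyond them, which should leave the peak close to the native pigment's. As written, the construct won't form a photoreversible pigment, so you'll have no Rh7 maximum for choosing LEDs.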